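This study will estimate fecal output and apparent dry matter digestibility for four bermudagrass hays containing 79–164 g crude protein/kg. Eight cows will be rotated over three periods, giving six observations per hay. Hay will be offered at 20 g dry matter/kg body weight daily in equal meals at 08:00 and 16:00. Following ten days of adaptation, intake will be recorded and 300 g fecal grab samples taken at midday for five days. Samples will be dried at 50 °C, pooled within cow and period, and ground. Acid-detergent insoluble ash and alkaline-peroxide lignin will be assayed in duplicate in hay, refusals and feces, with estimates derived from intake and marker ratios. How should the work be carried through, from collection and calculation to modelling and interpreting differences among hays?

A marker-bearing hay particle swallowed at 08:00 enters a rumen already holding residues of several meals. It is ruminated, mixed and retained, reaching the feces roughly two to three days later. Midday sampling could bias the result if marker concentration followed the feeding cycle, and pooling days would not remove that bias. However, these markers arrive within every mouthful, and retention greatly exceeds the 8- and 16-hour meal intervals, so fluctuations should be small. At 55% digestibility, even a 3% concentration error shifts the estimate by only about 1.3 percentage points, probably similarly across hays. Midday sampling is therefore reasonable, and ten days of adaptation clears nearly all the previous hay.

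The particle's marker must also be recovered unchanged. Its silica is essentially inert, although soil contamination can add to it, while lignin can undergo some alteration during digestion. Drying at 50 °C should create little artifact lignin. Clean sampling and comparison of the two markers are proportionate checks, although only total collection would establish absolute recovery.

The work can proceed as planned. Collect rectal samples, dry or freeze them promptly, pool equal dry weights, and grind feces, hay and refusals alike. For each marker, calculate daily intake as the amount offered minus the amount refused, using dry matter concentrations. Fecal dry matter output is marker intake divided by fecal marker concentration, and digestibility is one minus output divided by dry matter intake. For example, 10 kg eaten at 25 g marker/kg, with feces at 55 g/kg, gives 4.55 kg of feces and 54.5% digestibility. Model each marker's 24 observations with hay and period as fixed effects and cow as a random effect, reporting adjusted means and contrasts with confidence intervals. Interpret output alongside intake, and attribute differences to the hays as a whole, since maturity and fiber may vary with protein.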